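**Timing and ovulation counts**

A testis full of protein-positive cells, well after an induced gene deletion, might suggest that the deletion failed. Yet when sperm precursors need that gene, the cells that lose it can die within days. The late sample shows mainly those that escaped.

A brown bacterial culture can mislead too. Homogentisate, from which the pigment pyomelanin forms, can be plentiful as colour first appears and undetectable later, probably because it oxidises. In each case, waiting allows the thing being sought to drop out of the sample.

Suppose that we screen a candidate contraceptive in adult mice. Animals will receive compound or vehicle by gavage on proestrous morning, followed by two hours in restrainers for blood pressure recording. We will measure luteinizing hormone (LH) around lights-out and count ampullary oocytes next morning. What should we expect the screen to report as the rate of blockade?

The ampulla loses oocytes with time, as the testis loses deficient cells and the broth loses precursor. Expect the reported rate to be too high if any mice ovulate ahead of schedule. Stress apparently causes this occasionally, while the compound's effect on timing is unknown. Because the oocytes have merely moved, a wider search can reveal them without an earlier harvest.

Flat evening LH with an empty ampulla is insufficient evidence of blockade in either group.

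1. Collect both oviducts intact 16 to 17 hours after the expected LH peak.
2. Add an unrestrained vehicle group, and confirm that these controls have cumulus-enclosed oocytes in swollen ampullae.
3. Tease open the whole oviduct whenever its ampulla is unswollen or empty.
4. Record number and position, treating downstream oocytes as probable early ovulation.
5. Enter "no ovulation detected" only for two completely searched, empty oviducts.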